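Detergent has a simple job in antibody staining, which is to let the antibodies in. But keep it in every buffer while staining older Toxoplasma cysts, and it can extract a protein from their edge. You would think that protein moves inward with age. Any treatment that loosens a structure may also carry off something you needed left there.

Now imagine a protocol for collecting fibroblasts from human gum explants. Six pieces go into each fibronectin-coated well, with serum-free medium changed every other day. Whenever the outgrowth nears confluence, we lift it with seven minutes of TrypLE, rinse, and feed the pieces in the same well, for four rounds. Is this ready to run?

Not quite. Our loosening agent is the enzyme, and the vulnerable layer is the protein on the plastic. With no serum to resupply attachment proteins, later rounds could come up short, and we would blame the biopsy. Nor can we count on a briefer pulse, which saves the cyst protein, because we still have to get the cells off.

Heart explants grown without serum can go on releasing cells yet give very poor repeat harvests, probably because brief TrypLE treatment takes away the fibronectin. Gum needs its own test. So pilot one extra step after every collection: rinse, apply 10 µg/mL fibronectin for 30 minutes, then feed. Compare second harvests against wells that were only refed. If the treated wells spread and yield better, write recoating into every round.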